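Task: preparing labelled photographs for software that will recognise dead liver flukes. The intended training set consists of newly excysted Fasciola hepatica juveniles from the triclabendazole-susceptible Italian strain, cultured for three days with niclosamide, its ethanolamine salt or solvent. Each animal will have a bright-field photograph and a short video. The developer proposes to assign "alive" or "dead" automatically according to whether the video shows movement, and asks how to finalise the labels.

A video yields a zero whenever a fluke fails to move, whether or not it has died. Both compounds halt these juveniles while most still stain alive on day three, so software trained on those zeros would learn to overcount deaths.

Keep the video labels as motility data, and obtain viability labels separately. Right after filming, rinse three times in phosphate-buffered saline at 37°C. Add 60 µL per well of 0.5 µg/mL fluorescein diacetate with 4 µg/mL propidium iodide, and incubate for 20 minutes at 37°C in darkness. Photograph bright-field and both fluorescence channels together. Label green-only animals viable and red-only animals dead, setting ambiguous ones aside. Accept a plate only if solvent controls are green and killed controls red, trying 40 µM triclabendazole for 72 hours for the latter.

A user might ask, "Does anyone know why they freeze without dying?" Their membranes stay intact and their enzymes keep working, but that does not explain the stillness, and whether they are slowly dying remains open. The labels need only their present state, so train on the stain.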